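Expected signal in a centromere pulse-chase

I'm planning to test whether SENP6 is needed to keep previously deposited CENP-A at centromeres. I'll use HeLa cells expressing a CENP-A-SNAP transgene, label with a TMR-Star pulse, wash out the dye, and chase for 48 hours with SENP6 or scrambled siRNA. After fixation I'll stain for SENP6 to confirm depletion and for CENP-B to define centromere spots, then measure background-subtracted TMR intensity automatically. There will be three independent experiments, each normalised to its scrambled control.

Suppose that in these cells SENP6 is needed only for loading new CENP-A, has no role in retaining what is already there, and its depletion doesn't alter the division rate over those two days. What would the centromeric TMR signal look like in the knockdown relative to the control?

The TMR pulse marks the CENP-A-SNAP present at the time of labelling, and protein made after washout stays dark. A failure to load that later protein would lower total centromeric CENP-A without lowering TMR. Labelled CENP-A already in chromatin is very stable and is shared between sister centromeres at each replication, so its signal per centromere roughly halves with every cycle. Both groups divide at the same rate and will undergo the same dilution.

The pulse also marks some CENP-A awaiting deposition, but most of that should load at the next G1, largely before the siRNA has fully depleted SENP6, so it should contribute little difference.

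Could the tag or the expression level make retention depend on SENP6 when native CENP-A does not? That would require the tagged protein to be lost specifically after knockdown, whereas you have stipulated that SENP6 has no retention role in these cells. Any general effect of the tag on stability is shared by both groups and cancels on normalisation. CENP-B binds centromeric DNA directly, so it will still define the spots when CENP-A loading fails.

The centromeric TMR signal should therefore be about the same in knockdown and control, giving a normalised ratio near 1 across the three experiments. With roughly two divisions in 48 hours, both should retain roughly a quarter of their starting intensity per centromere.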